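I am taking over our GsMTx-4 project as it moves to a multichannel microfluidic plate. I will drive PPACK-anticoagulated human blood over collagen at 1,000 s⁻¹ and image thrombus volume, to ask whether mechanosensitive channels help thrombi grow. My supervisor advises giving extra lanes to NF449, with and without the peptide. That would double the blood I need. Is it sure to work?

With only vehicle and peptide lanes, I could overstate the mechanosensitive contribution without noticing. GsMTx-4 takes about 40% off P2X1 calcium responses in washed platelets, and P2X1 helps thrombi grow.

Yes, the extra lanes work as a test for action beyond P2X1. The design is established for this anticoagulant, surface and shear, and my plate keeps all three. NF449 blocks P2X1 completely in washed platelets, with the same block inferred in blood. It shrinks thrombi by about a third, and GsMTx-4 still shrinks the remainder substantially.

They will not give me an exact mechanosensitive share. If those channels promote the ATP release that activates P2X1, an idea nobody has tested, NF449 would conceal part of their role. I therefore won't call the gap between my two estimates an off-target effect.

Each donor gets lanes for vehicle, 2.5 µM GsMTx-4, 1 µM NF449 and the combination. I will report the combination's reduction relative to NF449 as action beyond P2X1, and the peptide's reduction relative to vehicle as its total effect.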